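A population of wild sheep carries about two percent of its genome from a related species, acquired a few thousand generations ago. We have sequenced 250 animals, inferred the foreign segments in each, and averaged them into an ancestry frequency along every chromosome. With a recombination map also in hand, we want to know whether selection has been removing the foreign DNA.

After t generations, tracts span about 1/t Morgans, or 1/(tr) bases at recombination rate r per base. Callers miss short tracts, so detection probability d falls as r rises. Ignoring false positives,

observed frequency ≈ true frequency × d(r).

Sample size appears nowhere, so averaging leaves the bias intact. Even neutral ancestry can then correlate negatively with recombination, whereas purging predicts a positive correlation. Because d also depends on caller and posterior threshold, maps may agree weakly across tens to hundreds of kilobases, converging only beyond several megabases.

We therefore need several callers, several thresholds, and separated scales. On an even grid, take half the difference between adjacent block means at every position, doubling block width repeatedly. These are maximal overlap Haar wavelet coefficients. For two signals' coefficients a and b, each scale gives

ρ = mean(ab)/√[mean(a²) mean(b²)].

Weight chromosomes by length and jackknife over them. Calculate ρ between maps first, since no universal resolution follows from this argument. Where they agree, consistently positive ρ with recombination supports purging. Negative fine-scale values suggest detection bias without proving it.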